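Repetition can't measure the uncertainty in a choice that I never vary. Today's reading on auditory brain imaging makes the point. The network layer that best resembles a brain region can hold steady across listeners, yet change when a metric that reweights features is swapped for one that doesn't. Recruiting more listeners wouldn't uncover that.

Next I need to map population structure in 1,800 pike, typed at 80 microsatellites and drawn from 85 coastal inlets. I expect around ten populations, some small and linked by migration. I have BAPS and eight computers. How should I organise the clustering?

If I picked one configuration and replicated it eight times, I would learn only how steady that configuration is. Random seeds would stand in for listeners, and maximum K for the untested metric. That maximum happens to govern how finely BAPS can divide the fish initially, so a seemingly generous 30 could consistently swallow the minor populations. Neither imaging metric is known to be right, but my partitions can be ranked by log marginal likelihood.

I'll cluster whole inlets first, with ten runs at K = 30. An individual search on the same data and model ought to score at least as well, since it could choose that very partition. Then I'll spread ceilings of 100, 300, 500 and 800 across the computers, going higher if necessary, until the best score meets or beats the inlet benchmark and flattens out.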